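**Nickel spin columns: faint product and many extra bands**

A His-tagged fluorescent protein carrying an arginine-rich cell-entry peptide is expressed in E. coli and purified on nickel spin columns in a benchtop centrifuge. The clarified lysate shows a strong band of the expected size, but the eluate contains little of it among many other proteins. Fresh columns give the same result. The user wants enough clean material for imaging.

The usual response is to add nuclease and load quickly, but soluble cationic fusions can still pass straight through nickel resin, possibly because their tags are masked. Before clarifying, add N-lauroylsarcosine (sarkosyl) to 0.2% and mix gently for 15–18 hours at room temperature. Then centrifuge, filter, load and wash. Elute with imidazole buffer containing 0.2% sarkosyl, and dialyze out the detergent. Capture and purity can improve greatly while the protein stays folded. Evidence covers few proteins, so blot treated and untreated flow-throughs and check the product's fluorescence.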